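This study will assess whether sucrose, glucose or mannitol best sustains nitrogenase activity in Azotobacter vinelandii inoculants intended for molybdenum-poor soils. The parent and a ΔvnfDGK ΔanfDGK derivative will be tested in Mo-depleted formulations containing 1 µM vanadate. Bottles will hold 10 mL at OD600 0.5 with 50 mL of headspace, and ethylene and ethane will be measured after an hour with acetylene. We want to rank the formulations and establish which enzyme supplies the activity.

The deletion strain will be analysed as an active culture and will never serve as background. It can equal the parent in both ethylene output and ethane fraction because it accumulates NifDK, plausibly supplied with FeV-co. Subtracting its signal could erase the activity we intend to rank.

1. We will incubate each medium with Mo-starved cells for one hour, centrifuge, filter, and store it in polypropylene. Clean reagents and glassware alone leave a few nanomolar Mo.
2. Strains will undergo at least three passages with ammonium and no added Mo, followed by washing and about eight hours of derepression at OD600 0.3.
3. Both strains will share one calibration. Expected ppm is 25 × rate × OD600 × culture mL × minutes / headspace mL. At 1.6 nmol/min/mL at OD600 1, this predicts 240 ppm ethylene, with about 1.4 ppm ethane at a fraction of 0.6%.
4. We will inject 50 µL for ethylene and 500 µL for ethane, the latter on Porapak N at 60°C. Ethane will be reported as absent only if a 0.3% fraction would have been detectable.
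5. Each formulation will have cell-free blanks, Mo-replete cultures and ΔnifDK cultures. Rankings will use blank-corrected rates within each strain.
6. Enzyme assignments will rely on deletion PCR and immunoblots for NifDK, VnfK and VnfG in each strain. Ethane will not count as proof of alternative nitrogenase proteins.
7. Cellular Mo will be measured by ICP-MS, with a target below 0.7 pmol per mL at OD600 1. Allowing 0.2 nmol ethylene/min per pmol will show whether Mo introduced with a carbon source could explain its ranking.

The planning values have little replication and may shift with carbon source, so a pilot will set the final ranges. FeV-co insertion will remain a hypothesis without vanadium-free controls and analysis of purified NifDK. Growth and N2 fixation will be measured separately before any formulation is recommended.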